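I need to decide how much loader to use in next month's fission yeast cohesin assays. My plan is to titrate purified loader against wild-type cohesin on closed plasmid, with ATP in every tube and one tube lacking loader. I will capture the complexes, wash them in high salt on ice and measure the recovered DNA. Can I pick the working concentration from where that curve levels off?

Every tube contains wild-type cohesin with ATP, so hydrolysis can proceed normally. Cold washes become misleading when hydrolysis is blocked with ADP·BeF₃, where a gripping intermediate stays on closed DNA and passes for loaded cohesin. For such a reaction I would need 60 minutes at 32°C in high salt, beside an ATP control.

My titration includes nothing of that kind, and cold washes are adequate for detecting ordinary ATP-driven loading. I will wash as planned, compare recovery with the loader-free tube and take the lowest loader concentration on the plateau.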